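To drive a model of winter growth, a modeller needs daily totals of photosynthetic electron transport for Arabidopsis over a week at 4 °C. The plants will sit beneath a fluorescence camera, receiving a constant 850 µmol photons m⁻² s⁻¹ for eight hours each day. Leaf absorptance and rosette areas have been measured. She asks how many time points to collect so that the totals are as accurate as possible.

Each efficiency reading requires a saturating pulse, and in cold, bright light, readings taken more often than hourly can substantially inhibit the plants despite adding few photons.

Follow that into the total. Steady fluorescence F′ and the pulse maximum Fm′ give ΦPSII = 1 − F′/Fm′. With irradiance I, absorptance a and light shared equally between photosystems, the rate is J = 0.5 × a × I × ΦPSII. The daily total is ΣJΔt, with Δt in seconds.

Ordinarily, shrinking Δt improves such a sum. Here it can lower J itself. Any fractional loss of ΦPSII passes straight into the total, and the growth model attributes it to winter conditions. Averaging more points cannot remove this bias.

So take Δt = 3,600 seconds. Limit any dark relaxation to about two minutes per reading, as longer interruptions can also stress plants.

Hourly spacing has only informal support. Before fitting the model, check against equally chilled and lit plants measured only before dawn, comparing Fv/Fm daily and ΦPSII once at the end. A deficit calls for a longer interval.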